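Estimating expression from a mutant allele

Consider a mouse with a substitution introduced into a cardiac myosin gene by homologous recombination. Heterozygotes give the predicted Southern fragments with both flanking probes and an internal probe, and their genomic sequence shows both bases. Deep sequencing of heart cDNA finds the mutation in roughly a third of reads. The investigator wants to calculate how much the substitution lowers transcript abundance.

Expression per copy can be calculated only when the copies have been counted. It is tempting to compare one third with one half and conclude that the mutant message is unstable. However, targeting can leave normal and mutant copies in tandem. If the duplication extends past the diagnostic restriction sites, all fragments have their expected sizes, and three equally active copies would yield one third mutant RNA.

Begin with digital PCR on genomic DNA, using a reference locus and a target beside the mutation that amplifies equally from both versions:

Copy number = 2 × (target/reference in the carrier) ÷ (target/reference in wild type).

Two copies, with normal and mutant DNA at 1:1, justify the simple calculation. The mutant copy then yields about half as much steady-state RNA as the normal one.

Three copies at 2:1 mean that dosage alone could explain the reads. Map the rearrangement by genome sequencing, then sequence cDNA from homozygotes, or from animals carrying the allele opposite a distinguishable null, to learn what that chromosome expresses. Measure protein separately, since it need not follow RNA.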